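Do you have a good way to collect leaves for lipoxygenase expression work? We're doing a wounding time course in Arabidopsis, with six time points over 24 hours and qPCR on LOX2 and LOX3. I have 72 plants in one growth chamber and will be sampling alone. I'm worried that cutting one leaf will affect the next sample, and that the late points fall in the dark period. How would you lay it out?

Harvest each plant only once, since cutting a leaf induces LOX genes elsewhere in the rosette, and pair every time point with unwounded controls. Six times, two treatments and six plants uses exactly 72. Pool them in pairs for three replicates, or extract individually for six.

I'd sample at 0, 0.5, 1, 3, 6 and 24 hours, wounding about an hour after lights on. Everything then falls in the light, even on short days, and you should catch both the early LOX3 peak and the slower LOX2 rise. The matched controls matter because LOX2 follows a daily rhythm. If you need a 12-hour point in darkness, collect both treatments under dim green light.

Randomise positions, space the plants so they don't touch, and leave them undisturbed for several days beforehand. Crush two leaves of matching age across the midrib with serrated forceps, and collect those same leaves, keeping controls on separate trays. Stagger plants by two minutes in three blocks, each containing every treatment and time, and write out the timetable so wounding and harvests don't collide.

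Snip straight into labelled tubes with beads already inside, freeze in liquid nitrogen within 30 seconds, and store at -80 °C. PP2AA3 and UBC21 are good reference genes to start with, and JAZ10 will confirm that the wounding worked.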